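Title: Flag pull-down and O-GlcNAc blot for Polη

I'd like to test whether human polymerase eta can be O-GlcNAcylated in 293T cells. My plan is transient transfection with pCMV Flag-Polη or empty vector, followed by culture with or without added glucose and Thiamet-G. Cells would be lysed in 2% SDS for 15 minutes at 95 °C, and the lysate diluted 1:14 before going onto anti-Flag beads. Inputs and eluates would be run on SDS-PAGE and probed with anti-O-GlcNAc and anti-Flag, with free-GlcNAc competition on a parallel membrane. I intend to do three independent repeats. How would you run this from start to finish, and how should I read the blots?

An O-GlcNAc band that aligns with Flag-Polη at roughly 80 kDa, is absent from empty-vector eluates and disappears with free GlcNAc would indicate that Polη is modified. Boiling in SDS strips away binding partners, so the sugar is very likely on Polη itself.

1. Transfect matched dishes. After about 24 hours, treat overnight with vehicle or glucose plus Thiamet-G (roughly 1–10 µM), noting your medium's starting glucose.
2. Wash, lyse and boil as planned, without reducing agent. Sonicate to shear the DNA.
3. Dilute 1:14 in cold buffered saline containing 1% Triton X-100, protease inhibitors and Thiamet-G. The Triton sequesters the remaining 0.14% SDS, protecting the antibody.
4. Clear the lysates, equalise protein and save inputs. Bind to beads for 2–4 hours at 4 °C, wash four times, and elute with Flag peptide or sample buffer.
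5. Run replicate gels, block with BSA, and probe with anti-Flag, anti-O-GlcNAc, and anti-O-GlcNAc preincubated with about 0.5 M GlcNAc. Use matched, unsaturated exposures for the competition.

Inputs should show more global O-GlcNAc after treatment. For eluates, divide O-GlcNAc by Flag signal and compare conditions within each of the three repeats. A rise supports the identification, although a specific band that stays constant still counts. No band means only that modification was undetectable.

Could overexpression create the modification? Abundant Polη might be modified to a different extent than the endogenous protein, which would matter if you were measuring its normal occupancy. However, you are asking whether it can be modified in these cells, and the sugar must still be attached by their own O-GlcNAc transferase.

The straightforward reading therefore holds: a reproducible, Flag-Polη-dependent band that GlcNAc competes away shows that Polη can be O-GlcNAcylated in 293T cells.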